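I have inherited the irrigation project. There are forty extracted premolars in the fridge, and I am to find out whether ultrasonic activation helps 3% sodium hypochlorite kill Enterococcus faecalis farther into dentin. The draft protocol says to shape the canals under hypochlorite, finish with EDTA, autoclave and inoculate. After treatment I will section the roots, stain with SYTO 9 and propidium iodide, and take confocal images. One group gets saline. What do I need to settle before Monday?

Normally I would compare red/total fluorescence against saline, but hypochlorite can make dentin stain red without any bacteria. It degrades collagen, EDTA worsens the erosion, and the porous matrix probably holds dye. That red fades with depth just as killing would, and saline treatment cannot reproduce it.

So hypochlorite comes out of the preparation. I will shape under saline, sonically activate 17% EDTA for the shortest time that opens tubules in a pilot, and rinse with ultrapure water.

My treatments still contain it, so the ratio may overstate killing. The evidence is mostly qualitative and offers no correction factor. I will therefore put uninfected roots through each full treatment and image them at identical settings, depths and root levels, alongside untreated infected and uninfected controls.

At high magnification I will accept bacterial signal inside tubules and reject rings and diffuse glow. Uninfected roots must score almost no killing. If I cannot achieve that, I will call the fluorescence confounded and use culture. Otherwise I will report two exploratory measures per root level: dead-zone area minus lumen, and the fraction of evaluable sectors, from 16 equal ones, with green survivors where the irrigant reached.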